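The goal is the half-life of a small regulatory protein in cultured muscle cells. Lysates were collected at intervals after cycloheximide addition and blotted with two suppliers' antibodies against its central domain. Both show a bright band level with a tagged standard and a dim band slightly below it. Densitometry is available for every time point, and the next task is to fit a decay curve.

Start with what produces a band. Its signal is roughly abundance multiplied by antibody response, summed over the proteins at that position. With first-order decay, the target contributes A·exp(−kt), and an off-target contributes B·exp(−jt). Either gives a convincing curve, but only k gives the wanted half-life.

Brightness cannot distinguish them, because B may exceed A. Changing suppliers may not, because overlapping immunogens can preserve the same cross-reaction. Nor can the standard, whose position is the target's plus a tag shift that may exceed the tag's mass. The dim lower band therefore remains a candidate.

We need interventions that separate the two terms. Depleting the target reduces A and should spare B, so compare equally loaded control and verified knockdown lysates with every antibody. An unrelated epitope is unlikely to share the cross-reaction, so add a terminal antibody. Removing the tag removes its shift, so run untagged protein beside tagged and empty-vector controls.

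Test both bands, and fit only one that passes all three checks. Regress the natural logarithm of its normalised signal on time. The slope is −k, and the half-life is ln(2)/k.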